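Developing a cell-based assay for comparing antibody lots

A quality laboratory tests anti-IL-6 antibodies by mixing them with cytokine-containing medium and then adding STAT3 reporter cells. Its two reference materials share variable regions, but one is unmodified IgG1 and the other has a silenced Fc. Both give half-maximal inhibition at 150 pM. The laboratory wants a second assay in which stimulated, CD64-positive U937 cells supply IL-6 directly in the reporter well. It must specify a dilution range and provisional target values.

Each reference material needs its own target. Assign about 150 pM to unmodified IgG1 and about 1.5 nM to the silenced material, allowing 5-20 times baseline, or 0.75-3 nM. Carrying the old target over to both could make sound lots of silenced antibody look defective.

The probable reason lies in timing and location. Mixing in advance allows binding to finish before signaling begins. Living producers instead maintain a fresh local supply for hours, raising the antibody requirement. An intact Fc tethers antibody to CD64 on those producers and wins back approximately what was lost. There is therefore no basis for setting the unmodified target below 150 pM.

Development begins by remeasuring both references after premixing with U937 conditioned medium. Next, prime the producers overnight in 10 ng/mL IFNγ and document CD64 expression. Use 250,000 producers and 20,000 reporters per well as initial 96-well conditions. Try 8 µg/mL R848, confirming that it induces enough IL-6 in this line, and fix the reading time at the peak of an antibody-free time course.

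Prepare twelve threefold dilutions from 300 nM, a hundredfold above the highest anticipated IC50, and dispense them together with the stimulus. Accept four-parameter fits only when both plateaus are reached. Combine runs by averaging log IC50s, and record each material's fold change from baseline beside the ratio between materials.

During qualification, verify that potency tracks the Fc in co-culture alone, using reciprocal Fc exchanges where available. Quantify IL-6 transcripts to detect effects on production. Test also whether a CD64 blocker raises the unmodified IC50 toward the silenced value.

The targets serve only for range-finding, since they derive from one other cytokine and producer line and an inferred mechanism. Final acceptance limits must come from the laboratory's own runs. Specify the serum as well, because human IgG may narrow the difference between formats.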